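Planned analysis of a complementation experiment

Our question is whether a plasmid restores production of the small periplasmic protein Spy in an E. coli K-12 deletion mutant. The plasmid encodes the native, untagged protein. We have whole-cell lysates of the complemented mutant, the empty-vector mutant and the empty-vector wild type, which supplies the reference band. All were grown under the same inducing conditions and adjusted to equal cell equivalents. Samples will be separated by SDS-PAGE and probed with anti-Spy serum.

Band position needs special care when a small protein in lysate is judged against a purified standard. Lysate can slow the protein in one lane only, and the remedy is to mix the standard into negative lysate. Our reference, however, is already in wild-type lysate, prepared and loaded like the test sample. Any slowing will act on both alike, so we will use the usual side-by-side comparison without adding purified protein.

We will run the three lysates in adjoining lanes with a molecular mass marker and confirm even loading with a total-protein stain. Production will count as restored if the complemented mutant shows a band near the expected mass that lines up with the wild-type band and is absent from the empty-vector mutant. Replicate wild-type lanes will define normal variation in position.

A reproducible offset beyond that variation will be treated as a possible change in the protein, and we will check the insert and signal peptide cleavage. The conclusion will cover production only, since whole-cell samples do not establish location or function.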